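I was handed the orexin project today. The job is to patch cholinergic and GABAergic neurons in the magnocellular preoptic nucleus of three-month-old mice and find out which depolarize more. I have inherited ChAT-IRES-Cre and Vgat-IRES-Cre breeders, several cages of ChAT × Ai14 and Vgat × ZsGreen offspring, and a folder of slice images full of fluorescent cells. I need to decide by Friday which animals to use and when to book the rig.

It would be quickest to patch both crosses, but their fluorescence covers each cell's whole history of Cre expression, and I need its adult identity.

That matters most for Vgat. In the basal forebrain, the ZsGreen cross can light up well over half of the cholinergic cells. I could record a cholinergic response to orexin and file it as GABAergic. Cre-dependent virus in adults catches hardly any of those cells, so that group gets virus. It will miss some GABAergic neurons, but I only need a handful per mouse.

I can probably keep ChAT × Ai14. Close to all its labeled cells should be cholinergic, and surgery is unlikely to improve on that. Still, labs don't all get the same result, so I need to see it in our colony.

I'll order hSyn-DIO-mCherry in serotype 10 and begin at a few times 10^12 genome copies per ml. I'll pick coordinates from the atlas and try them in a pilot. Then I'll inject about 30 nl on one side at eight weeks of age, adding Cre-negative littermates and a few mice for histology. Four weeks of expression brings them to the right age, which settles the rig booking.

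Histology has to come first. For the cholinergic line, I'll stain for ChAT and calculate double-positive cells over all red cells within the nucleus. I want 95% or better, and I'd demand that of virus too. I'll also look over every mouse from the cross and reject any with clear off-target label. The Vgat tissue needs in situ hybridization for Vgat. If the Cre-negative brains show label, I'll dilute the virus or get another lot.

When all that passes, I'll cut 250 µm coronal slices in cold NMDG, stay away from the needle track, and include biocytin to identify each cell afterward. Should we move on to chemogenetics, my control cells will need viral labeling too, so that I sample the same population.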